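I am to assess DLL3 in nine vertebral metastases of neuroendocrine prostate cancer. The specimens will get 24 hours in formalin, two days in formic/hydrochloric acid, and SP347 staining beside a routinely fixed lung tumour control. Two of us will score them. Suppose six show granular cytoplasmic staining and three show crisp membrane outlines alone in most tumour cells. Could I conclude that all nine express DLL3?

My instinct is to say that anything visible after such rough handling must be real. That assumes the preparation can push the readout in only one direction. But a treatment strong enough to destroy a target also changes the rest of the specimen, and may produce signal of its own. A control spared the treatment can't show this.

My lung control would therefore vouch only for the staining run. If the acid produced those three outlines, I would overcount expressing tumours, and both of us could agree perfectly on the wrong answer.

So I couldn't claim nine. Prolonged formic/hydrochloric acid can make DLL3-negative cells membrane-positive with SP347, besides dimming real expression. Nobody knows why, or how often it happens in tissue. I would release the six with the genuine granular pattern, noting that their intensity may be understated. The other three would be "indeterminate, possible decalcification artefact". I wouldn't call them negative, since true signal may have been erased. Restaining those blocks won't help, so I would request undecalcified tumour, preferably from the same vertebrae.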